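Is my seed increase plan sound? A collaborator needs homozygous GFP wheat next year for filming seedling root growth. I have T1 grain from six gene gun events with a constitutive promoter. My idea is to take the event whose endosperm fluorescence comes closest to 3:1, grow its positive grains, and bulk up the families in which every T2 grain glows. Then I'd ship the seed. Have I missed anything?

Top answer: You could ship carriers with nothing to film. Bombarded wheat with glowing endosperm can produce dark seedlings, occasionally throughout an event, however good the ratio looks. Before bulking, spend a week sprouting about 30 positive grains from each of the six events, with some negatives and wild type, and examine the roots and shoots. Abandon events whose positives come up mostly dark. If just a few are dark, choose parents by seedling fluorescence. Preferably, multiply an event whose positives all give glowing seedlings, and spot-check the final lot before shipping.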